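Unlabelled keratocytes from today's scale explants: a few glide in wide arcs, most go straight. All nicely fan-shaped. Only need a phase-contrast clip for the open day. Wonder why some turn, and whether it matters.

Nothing is wrong, and it doesn't matter for your clip. Healthy keratocytes glide both straight and in arcs, and a good fan shape with steady movement is the sign of a happy preparation.

Turning comes from a small imbalance between the two sides of the cell. If myosin contraction or grip on the glass differs between the rear corners, one side advances faster and the cell curves, rather like a rowing boat with one stronger oar. Turning then helps maintain that asymmetry, so an arc can last for many minutes.

I'd record today, while they look good. Choose a field just beyond the edge of the epithelial sheet, with several separate cells and room for them to travel. Use 10x or 20x phase for the paths, taking a frame every 5 to 10 seconds for 15 to 20 minutes at room temperature. At 20 frames per second, a 20 minute recording at 5 second intervals gives a 12 second loop. If you have time, add a 40x close-up at one frame every 2 seconds to show off the lamellipodium, starting with the cell at one edge and heading inwards, since they often cover 10 µm or more a minute.

Check that the phase rings are aligned, fix the exposure, and gently rinse off debris with fresh medium first. Top up the dish so evaporation doesn't spoil the run. If most cells are still in the sheet, a few minutes in diluted, calcium-free PBS helps separate them, followed by recovery in normal medium.

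Export as an MP4 with a scale bar and a note of how much it is sped up. Try to catch a turner beside a straight runner, because visitors will enjoy guessing where each is heading, and you can tell them these are the cells a fish uses to close wounds in its skin.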